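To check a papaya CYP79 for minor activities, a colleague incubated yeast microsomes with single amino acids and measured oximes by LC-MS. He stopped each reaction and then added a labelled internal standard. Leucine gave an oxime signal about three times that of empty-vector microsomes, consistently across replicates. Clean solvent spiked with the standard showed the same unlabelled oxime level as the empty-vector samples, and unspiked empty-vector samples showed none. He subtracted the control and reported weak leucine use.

These readings combine oxime formed during incubation with a trace of unlabelled compound carried in by the standard. Subtraction becomes misleading when background comes from host metabolism, as in infiltrated leaves, where an active CYP79 can suppress it. Here the spiked solvent accounts for the whole blank, and the standard went in after the reactions had stopped. The enzyme could not have changed it.

His analysis is sound. Subtract the mean blank from the sample mean, carry through the uncertainty of both, and report weak leucine use under these assay conditions.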